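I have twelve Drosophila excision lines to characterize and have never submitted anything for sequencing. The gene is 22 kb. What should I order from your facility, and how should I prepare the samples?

Order Sanger sequencing of a PCR product spanning the old insertion site, read from both ends. Excision lesions are usually local, so you don't need all 22 kb to start with. Twelve lines plus the background strain come to 26 reads.

1. Extract DNA from about five homozygous flies per line. For lethal lines, select homozygous larvae or embryos using a GFP balancer, since heterozygotes can give mixed traces or only the balancer's band.

2. Amplify with primers about 350 bases either side of the site, and check 5 µl on a gel.

3. Clean single bands with a column or enzymatic cleanup. If there are several, cut out the one you want.

4. Submit one primer per reaction. Typical amounts are 10 µl of product at 10 to 20 ng/µl in water, with primer at 5 µM, but check the submission form for volumes and whether to premix.

5. Align the reads to your background strain and inspect the chromatograms, ignoring the first 40 or so bases.

No band often means that a deletion has removed a primer site, or that much of the element remains. Confirm that the DNA amplifies at another locus, then move the primers outward by 1 to 2 kb at a time. For products several kilobases long, nanopore amplicon sequencing is easier. Send two samples first to check your preparation.

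A clean read can't exclude a lesion farther away, so check protein, if you have a good antibody, before discarding a line or making it a control. If one has a clean site but lacks protein and fails to complement a deficiency, sequence its whole locus, including introns, alongside the parental line.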